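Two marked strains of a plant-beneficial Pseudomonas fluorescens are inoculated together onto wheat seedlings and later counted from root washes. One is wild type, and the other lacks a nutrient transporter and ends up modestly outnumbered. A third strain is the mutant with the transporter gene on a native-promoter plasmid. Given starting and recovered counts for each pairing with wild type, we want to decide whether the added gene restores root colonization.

Each population follows N(t) = N(0) × exp(G), where G is its net per-capita growth rate, division minus death, accumulated up to time t. Dividing the recovered test/wild-type ratio by the starting ratio cancels the initial numbers and gives the competitive index:

ln CI(t) = G(test) − G(wild type).

An index therefore records only what has happened before harvest. Suppose the complemented strain lags during expansion but later grows longer or survives better. Its ln CI starts negative, like the mutant's, and approaches zero only afterwards. A flat total population does not prevent this, because its composition can still change. An early measurement consequently cannot exclude rescue.

The design follows. Use a wild-type growth curve to place harvests in expansion, early plateau and late plateau, and fix the last as primary. Estimate ln CI for both pairings each time, with replication and confidence intervals. Rescue requires ln CI(mutant) < 0 and ln CI(complemented) > ln CI(mutant). A complemented estimate tightly around zero then suggests complete restoration.

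Such delays have limited support, from effector mutants in bean leaves, and their mechanism is unknown. Only this time course can show whether roots behave similarly.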